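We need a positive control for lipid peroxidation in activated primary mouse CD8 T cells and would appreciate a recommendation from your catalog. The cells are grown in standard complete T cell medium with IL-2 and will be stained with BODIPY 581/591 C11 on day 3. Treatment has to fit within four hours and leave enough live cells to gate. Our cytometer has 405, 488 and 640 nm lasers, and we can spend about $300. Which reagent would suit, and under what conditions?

I'd use cumene hydroperoxide, which oxidizes C11 quickly and dependably. I don't have a catalog, but it is inexpensive from major suppliers and should leave enough for ferrostatin-1.

On day 3, load cells with 2 µM C11 for 30 minutes at 37°C, wash, and treat with 50, 100 and 200 µM freshly diluted cumene hydroperoxide for one hour. Keep the IL-2, but omit 2-mercaptoethanol during treatment because it can blunt the response. Include vehicle, unstained and single-stain controls, and choose the lowest dose giving a clear shift with at least 70% viability. Extend to two hours if the shift is weak, or shorten to 30 minutes if too many cells die.

Read oxidized C11 in the FITC channel within an hour. Your 488 nm laser also excites the reduced form well enough for a green/red ratio using the PE channel. Gate with a violet or near-infrared viability dye, and put CD8 on APC.

If you need a ferroptosis-specific control, choose (1S,3R)-RSL3 instead. Try 0.25, 1 and 4 µM for two to three hours, with and without 1 µM ferrostatin-1, adding C11 for the final 30 minutes. The 2-mercaptoethanol in standard T cell medium can blunt RSL3 too, though perhaps not in every cell type, so run your pilot with and without it. Skip erastin, which is too slow for your window and is bypassed by 2-mercaptoethanol.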